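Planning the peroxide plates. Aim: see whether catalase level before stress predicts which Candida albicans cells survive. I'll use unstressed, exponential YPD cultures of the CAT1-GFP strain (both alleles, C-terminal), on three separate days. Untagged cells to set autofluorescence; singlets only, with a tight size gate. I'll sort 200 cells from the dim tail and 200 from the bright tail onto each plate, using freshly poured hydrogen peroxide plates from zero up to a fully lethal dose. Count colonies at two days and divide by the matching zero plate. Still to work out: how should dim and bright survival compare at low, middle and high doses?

Let's follow the catalase from gene to colony. Both alleles are tagged, so essentially every subunit carries GFP, with no untagged pool hiding from the sorter. Each subunit must then fold, bind haem and join a tetramer. Could the tag spoil that? It might reduce activity, but a uniform reduction would mainly shift both survival curves towards lower doses, with bright cells still holding more enzyme. To erase the comparison, the fusion would have to be nearly dead, and we have no reason to expect that. Spotting the tagged strain beside its parent on the same plates would confirm it.

Next we turn protein into a fluorescence reading. Some GFP has yet to mature, and some signal is autofluorescence, which matters most in the dim tail. Those errors blur the ranking but are unlikely to reverse it. The untagged control shows us the floor, while the singlet and size gates largely stop us from merely selecting bigger cells or clumps.

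The enzyme then travels inside the cell onto the agar. Could the difference fade before it counts? Exposure begins on landing, whereas dilution by growth takes generations and new catalase takes many minutes to accumulate. The starting stock therefore acts during the first assault. Two hundred scattered cells remove too little peroxide to shelter one another appreciably, and any loss of peroxide into the medium affects both tails alike. Finally, survivors become colonies, and dividing by each tail's own zero plate removes differences in sorting recovery and baseline viability.

We should expect both tails to survive near 100% at low doses, bright cells to survive clearly better at middle doses, and both to fall to zero at the fully lethal dose. The bright curve should be shifted towards higher peroxide. We can run the plan as written, spacing doses closely through the range of partial killing, where the gap will be largest.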